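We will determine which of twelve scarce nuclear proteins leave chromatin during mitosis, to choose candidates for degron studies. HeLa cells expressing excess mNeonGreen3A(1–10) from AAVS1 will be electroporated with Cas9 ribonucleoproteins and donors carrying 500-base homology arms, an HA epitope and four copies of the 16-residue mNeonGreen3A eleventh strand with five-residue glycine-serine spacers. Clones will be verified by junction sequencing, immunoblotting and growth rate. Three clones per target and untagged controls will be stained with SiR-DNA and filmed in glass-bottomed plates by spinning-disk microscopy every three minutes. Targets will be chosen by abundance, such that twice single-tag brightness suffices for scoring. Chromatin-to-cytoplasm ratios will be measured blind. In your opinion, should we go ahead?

Several features of this design protect the localization readout. Live imaging avoids fixation, which can make chromatin-bound proteins appear excluded from mitotic chromosomes. Three-minute intervals should sample a HeLa mitosis adequately. SiR-DNA can cause damage with heavy dosing and illumination, but serious trouble would show in your movies as delays or failed divisions. Tagging could disturb a protein, although your clone checks should catch gross defects.

The less secure step is getting twice the brightness from four strands. Tandem amplification was developed with split superfolder GFP, and it requires each repeat to remain accessible, capture a large fragment and mature beside its neighbours. Split mNeonGreen comes from a different protein, with a different eleventh strand and its own affinity and folding behaviour. Five-residue spacers may suit it, but the array could also be poorly occupied or lower the abundance of its host protein. Excess large fragment helps with weak binding, but would not necessarily rescue crowding or misfolding. Needing only half the ideal gain gives you some margin, yet nothing in the plan measures that gain.

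This matters because junction sequencing, HA blots and growth could all look normal in clones too dim to score. After nuclear envelope breakdown, a scarce protein that leaves chromatin spreads through the cell and may sink into autofluorescence. Untagged controls would reveal the problem, but only after you had made thirty-six clones.

I would add one pilot before ordering all twelve donors. In your AAVS1 line, compare one-copy and four-copy tags on the same nuclear protein at low expression, using your intended imaging settings and normalizing background-subtracted fluorescence to HA signal. Proceed if the array gives at least twice the signal without depleting the protein, and otherwise hold the panel until a tag passes that test. I am unsure whether the array will fall short, but fairly confident that the risk justifies this small check.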